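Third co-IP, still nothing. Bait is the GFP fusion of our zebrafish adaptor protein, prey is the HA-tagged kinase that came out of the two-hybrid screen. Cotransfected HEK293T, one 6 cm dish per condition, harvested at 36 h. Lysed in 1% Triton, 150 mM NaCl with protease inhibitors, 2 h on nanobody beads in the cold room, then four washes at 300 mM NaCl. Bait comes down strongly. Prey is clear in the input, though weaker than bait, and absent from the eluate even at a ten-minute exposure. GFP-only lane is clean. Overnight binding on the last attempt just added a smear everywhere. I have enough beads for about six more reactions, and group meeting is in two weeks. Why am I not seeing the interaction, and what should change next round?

You are most likely losing a weak or transient interaction during the washes. Adaptor and kinase complexes often dissociate quickly, and four washes at 300 mM NaCl can strip them. Your GFP control is clean, so you have room to go gentler. Lyse in about 300 µL with 0.5% NP-40, 150 mM NaCl and 10% glycerol, bind for one hour, and do three quick washes at 150 mM with 0.1% detergent. Overnight binding mostly adds background.

The next suspect is phosphorylation, since many adaptors bind phosphorylated partners and you list no phosphatase inhibitors. Add 1 mM activated orthovanadate, 10 mM NaF and 10 mM beta-glycerophosphate throughout. Prey may also be limiting, so use a 10 cm dish with two to three times as much prey plasmid as bait. Elute in hot sample buffer and load at least half beside 1 to 2% input.

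Spend three reactions next: bait plus prey under these conditions, the same with crosslinking, and crosslinked GFP plus prey. For crosslinking, treat PBS-washed cells with 1 mM fresh DSP for 30 minutes at room temperature, then quench with 20 mM Tris for 15 minutes. Reducing sample buffer reverses the link. Signal without DSP means the conditions were the problem, while signal only with DSP suggests a labile complex, provided the control stays clean.

Keep the other three reactions to repeat a positive. If both are blank, use them to test whether GFP is blocking binding by moving it to the other end, ideally matching the two-hybrid fusion. Start that cloning now to make your deadline. If the screen recovered only a kinase fragment, test that too, because the full-length protein may hide the site until activated.

Should that fail, the pair may need a stimulus or partner missing from HEK293T, or the hit may be a false positive. Before group meeting, you could also target the bait to mitochondria and stain for HA recruitment, which needs no beads.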